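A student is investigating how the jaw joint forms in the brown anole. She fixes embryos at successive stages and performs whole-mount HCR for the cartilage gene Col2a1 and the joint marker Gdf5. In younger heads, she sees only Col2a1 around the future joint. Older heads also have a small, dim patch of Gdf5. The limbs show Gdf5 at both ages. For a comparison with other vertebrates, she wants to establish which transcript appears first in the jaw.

**1. What is the usual way to read such a series, and why is it unreliable here?**

One normally takes the first visibly stained stage as the onset. However, a fixed whole mount may hide low expression in dense facial mesenchyme. The dimmer gene can then seem to start second even if it does not. Limb staining says nothing certain about sensitivity in the jaw, and a stronger probe mix can leave the same false blank.

**2. What should she do at the bench?**

She should measure both transcripts by HCR on fresh-frozen sections, including the ages at which Gdf5 seemed absent.

As a starting protocol, she dissects rapidly in cold, RNase-free PBS and assigns stages by morphology. She freezes the unfixed heads in OCT on dry ice straight away and keeps them at −80°C. She cuts an unbroken series of 12–20 µm sections onto charged slides so that the tiny joint cannot be skipped.

The slides receive about 15 minutes in cold 4% paraformaldehyde, followed by five-minute baths of 50%, 70%, and twice 100% ethanol, and a PBS rinse. Initially skipping protease, she prehybridizes at 37°C for 10–30 minutes, hybridizes both probe sets at 4–16 nM, washes, and amplifies. She selects the concentration with the best signal over background in the youngest positive jaw. Gdf5 gets a channel with little autofluorescence, and confocal settings stay unchanged.

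**3. What may she conclude?**

A stage is positive when consecutive sections in several embryos exceed no-probe controls. She works backward to a negative stage and reports each first detection with its preparation. Without a negative stage, onset is at or before her youngest sample. Matching first stages leave the order open.

The supporting evidence is slim and comes from mouse, so she should compare same-stage sections and whole mounts before claiming any detection lag in lizards.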